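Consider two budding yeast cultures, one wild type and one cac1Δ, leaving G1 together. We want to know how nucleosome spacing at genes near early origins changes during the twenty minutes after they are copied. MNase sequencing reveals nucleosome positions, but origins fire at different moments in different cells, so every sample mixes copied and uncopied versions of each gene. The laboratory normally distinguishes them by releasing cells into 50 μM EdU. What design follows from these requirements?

A label must identify copied DNA without disturbing replication in either strain. This EdU dose can provoke checkpoint activation and cripple S phase in cac1Δ, and waiting cannot undo that. The evidence is qualitative, so check both effects with and without EdU.

Semiconservative replication offers mass as a chemically neutral label. Grow both strains uniformly heavy on ¹³C₆,d₇-glucose and ¹⁵N-ammonium sulphate, adding about 18 Da per base. Hold them in alpha factor for 90 minutes in heavy medium and 60 in light, then release into light medium at 23°C without EdU.

Copied duplexes become heavy-light, so a 150 bp fragment weighs about 150 × 18 = 2,700 Da less than its heavy-heavy counterpart. Therefore, fix successive samples, digest with MNase, separate purified DNA in CsCl and sequence both bands.

Because forks travel outward, distance supplies the clock. If half the heavy-light reads lie within one-sided distance d of isolated origins, age ≈ d/(1.6 kb/min). Comparing the bands' promoter-aligned peaks against age then reveals maturation from about five minutes onward.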